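In a stripe assay, a coating that repels one population can leave another responsive population looking indifferent. In dissociated cultures of embryonic mouse basal telencephalon, stripes coated with clustered EphB1-Fc at 10 µg/mL repel Isl-1-negative cells (presumptive cortical interneurons), while Isl-1-positive striatal neurons spread evenly. At 50 µg/mL, with more clustering antibody, most striatal neurons lie on the stripes, and the interneurons still avoid them. Taking repulsion as proof that the dose suffices for every cell therefore misses the striatal response.

The striatal neurons do detect the lower coating: their phosphorylated Src is lower on the stripes than off them. Their accumulation on the higher coating depends on low Src-family activity, since a Src activator abolishes it. One possible explanation is that only the higher coating lowers Src activity enough to halt them. Soluble EphB1-Fc does shorten their migration from explants, but selective adhesion to the stripes remains an alternative.

Run a standard and a higher coating side by side. For EphB1-Fc, compare 10 µg/mL preclustered with 30 µg/mL fluorescent anti-human IgG against 50 µg/mL with 80 µg/mL. Raise both reagents together, because their separate contributions are unknown. The higher mix works, but is not a known threshold or optimum. Give each coating its own Fc-only control, matched in molarity and antibody.

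A workable recipe is to coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, plate embryonic day 14 cells at 750 cells/mm², and fix after two days. Correct counts for stripe area, and score each population separately, because pooling can hide opposite responses.

The standard coating suffices if only repulsion of these interneurons matters. Whether other cues, cell types or surfaces behave this way is not established, so check in those too. Try a dose series first, without assuming that fivefold is enough.

If a preference appears only at the higher coating and the Fc controls stay even, use that coating. If those controls also shift, suspect a coating artefact. Accumulation alone doesn't show stopping, so test motility separately, for example by scoring explant outgrowth by cell type with 5 µg/mL soluble EphB1-Fc against Fc alone. Shorter distances show that the cue reduces migration, though not why cells gather on stripes. If cells stay evenly spread on both coatings, report no preference at those doses, and compare a downstream signal, such as Src phosphorylated at tyrosine 418, on and off the stripes. An even spread alone does not make them unresponsive.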